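A phage biologist would naturally assume that no plaques means no host. Yet I read that a plaque, a hole in a bacterial lawn, takes repeated rounds of infection spreading through agar. Some phages reproduce without managing this, as their rising numbers in broth reveal. My takeaway is that a test can demand more than the event it reports.

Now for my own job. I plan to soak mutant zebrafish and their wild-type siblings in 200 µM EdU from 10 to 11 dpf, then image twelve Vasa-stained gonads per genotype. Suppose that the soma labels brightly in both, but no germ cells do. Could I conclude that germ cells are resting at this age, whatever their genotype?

My readout also asks for something extra, the incorporation of a supplied compound, and whatever fails an extra demand gets counted as inactive. Germ cell division matches phage reproduction, and an EdU-positive nucleus matches the plaque. Bright soma is like plaques on a different bacterial strain, vouching only for that strain. I could invent a resting phase and miss a mutant defect together.

So I couldn't conclude it. At 8–13 dpf, germ cells can multiply without labelling, perhaps because they incorporate EdU poorly. Not every lab finds this, so I'll test our fish by counting germ cells every two days from 8 to 14 dpf. Growth without label would mean assay failure.

To compare genotypes, I'll stain stage-matched larvae for Vasa and phospho-histone H3, using tyramide and scoring nucleus-wide signal. It needn't be sparse: over half of wild-type germ cells can stain at 10 dpf. I'll report that percentage as a relative index.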